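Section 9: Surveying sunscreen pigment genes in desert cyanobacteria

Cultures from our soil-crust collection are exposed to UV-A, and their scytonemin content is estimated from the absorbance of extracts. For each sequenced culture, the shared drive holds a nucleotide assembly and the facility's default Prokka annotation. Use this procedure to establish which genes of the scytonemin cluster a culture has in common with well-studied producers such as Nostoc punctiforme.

1. Take the plain assembly as your input, and run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir <culture> <assembly FASTA>`. This choice matters most. Prokka's defaults reject coding sequences that overlap a predicted RNA on either strand, however doubtful the RNA. Given that annotation, antiSMASH skips gene calling, so a conserved gene can seem lost.

2. Treat the reference DNA identically, retaining curated names, because public records can also be incomplete.

3. Compare proteins and gene order, then attach facility tags by coordinates and strand. Flag disagreements so that they stay traceable.

4. Follow up all missing genes with tblastn, since some may lie outside the reported region. If a lone tRNA occupies a gene-sized interval, rerun Prokka with `--cdsrnaolap`. The rate of such losses in cyanobacteria is not established, and this tests your case directly.

5. Record genes as present, present with an annotation conflict, disrupted, absent, or unresolved where the sequence runs out. These categories keep technical gaps apart from real losses, although presence does not demonstrate activity.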